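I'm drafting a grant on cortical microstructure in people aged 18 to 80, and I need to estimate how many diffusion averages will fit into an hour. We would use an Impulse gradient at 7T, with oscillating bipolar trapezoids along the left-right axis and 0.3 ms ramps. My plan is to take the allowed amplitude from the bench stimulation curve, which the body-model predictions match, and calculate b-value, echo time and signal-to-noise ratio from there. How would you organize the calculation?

Everything in that calculation depends on an amplitude that is too high. Inside the scanner, the Impulse's left-right threshold at 0.3 ms is about 40% under the bench curve, even though the other axes roughly match. At fixed timing, b scales with amplitude squared, so 60% of the amplitude leaves only 36% of your planned b-value.

Obtain the real limit first. Bring in volunteers from 18 to 80, since younger people feel stimulation sooner. Position them fully inside the study's RF coil, and locate the glabella relative to isocenter on a localizer. For several ramp times, find first sensation with 20 mT/m increments and narrow it with 2 mT/m increments. Model the responses by logistic regression on amplitude, age and axial offset, retaining anyone who never feels anything. Pick an amplitude comfortably below the median for your youngest participants.

If the b-value falls short, plan for heads to lie 2 cm footward, which buys around 40 mT/m but blurs the lower brain somewhat. Then calculate echo time, signal-to-noise ratio and averages from the limit for that position.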